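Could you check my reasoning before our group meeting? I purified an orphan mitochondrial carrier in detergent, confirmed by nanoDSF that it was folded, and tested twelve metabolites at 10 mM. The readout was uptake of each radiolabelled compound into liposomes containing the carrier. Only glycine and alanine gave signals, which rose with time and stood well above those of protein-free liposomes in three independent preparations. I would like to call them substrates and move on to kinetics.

Go ahead. Glycine and alanine hits are doubtful when the evidence is a small rise in melting temperature, because at 10 mM they can stabilize even carriers with unrelated substrates by roughly 0.5–1°C. Your hits come from uptake, which measures transport directly, so you have no need to compare thermal shifts across other carriers.

Report both as substrates in your reconstituted system. Find the interval over which uptake is linear, measure initial rates across a range of concentrations, subtract the protein-free background, and fit for Km and Vmax.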